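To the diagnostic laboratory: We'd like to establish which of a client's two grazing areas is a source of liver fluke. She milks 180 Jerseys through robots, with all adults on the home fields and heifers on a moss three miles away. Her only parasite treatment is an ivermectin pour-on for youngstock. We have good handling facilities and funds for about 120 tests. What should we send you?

Thanks for asking before sampling. Your older animals will have used both areas in succession, and a test can't say where its target was acquired. Whenever a response is long-lived, the most recent address tends to take the blame.

Ivermectin doesn't kill fluke, so anything caught on the moss enters the milking herd untreated. Such infections apparently keep many cows antibody-positive for years, probably because a few flukes remain after most are lost. A sheet of positives from old cows could therefore have your client restricting home fields that transmit nothing.

Before turnout, send sera from about ten each of the second-season heifers, first-lactation cows and oldest cows, with faeces from both cow groups. Ask for S/P% values and plot them by age. Low to moderate values that drop in older cows, with few or no eggs, suggest a legacy of the moss. Uniformly high values with strong coproantigen and several shedders suggest adult reinfection, although there is no validated dividing line. To check, rebleed the seronegative animals from each area at housing, and send their faeces in late winter. New positives among cows confined to the home fields would implicate those fields.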